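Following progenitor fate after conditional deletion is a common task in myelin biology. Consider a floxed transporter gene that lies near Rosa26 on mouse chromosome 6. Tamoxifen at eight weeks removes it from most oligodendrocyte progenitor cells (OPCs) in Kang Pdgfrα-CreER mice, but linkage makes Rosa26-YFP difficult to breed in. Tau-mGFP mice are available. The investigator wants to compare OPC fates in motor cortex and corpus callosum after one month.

Changing the reporter alone is unsafe. In combination with Tau-mGFP, the Kang driver can yield pervasive fluorescence that obscures lineage cells by day 7, persists at day 30 and appears even with a single dose. Documentation is sparse, and the labeled cell types are unidentified.

**Tracing.** Use the distinct Rivers Pdgfrα-CreERT2 line, checking the stock's source. Before expanding the colony, establish that single cells are distinguishable at both times, with vehicle-treated and Cre-negative controls. Classify GFP-positive cells as OPCs (PDGFRα present), premyelinating (no PDGFRα or internodes) or myelinating (internodes present). By day 30, expect about a fifth to be myelinating in motor cortex and three fifths in corpus callosum. Compare genotypes only if their labeled OPC fractions agree.

**Confirmation.** Rivers recombines roughly half of OPCs, so measure transporter loss independently and treat negative results as provisional. In Kang mice without Tau-mGFP, administer EdU in drinking water (0.2 mg/mL) for about 24 days, beginning on day 7. After verifying that nearly all OPCs contain EdU, compare the densities of EdU-positive, CC1-positive cells.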